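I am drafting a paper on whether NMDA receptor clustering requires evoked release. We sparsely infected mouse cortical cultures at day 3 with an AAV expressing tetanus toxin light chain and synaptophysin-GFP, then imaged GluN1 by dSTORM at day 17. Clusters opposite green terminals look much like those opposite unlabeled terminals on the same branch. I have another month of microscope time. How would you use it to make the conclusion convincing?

Repeat the experiment with sister cultures given a synaptophysin-GFP-only AAV, and compare green synapses in those dishes with green synapses in toxin dishes. Infect on the same day, match the sparseness, and use dendrites of GFP-free cells.

Your present comparison may be partly between two silent groups. Toxin expressed below the reporter's detection limit can still cleave VAMP2, so neither a stricter cutoff nor another month of the same imaging would make this null convincing.

That concern has only qualitative support from one culture system, so test it in yours. Label parallel coverslips for bassoon and uncleaved VAMP2, selecting terminals blind to VAMP2. Record the fraction lacking it among unlabeled (q) and green (s) terminals in toxin dishes, and in toxin-free dishes (b). About f = (q − b)/(s − b) of your controls were silent, and about that share of any effect was hidden.

Confirm the block by evoked FM loading, including before synaptogenesis. Analyze coverslips within preparations, and check for network activity differences between groups. Your null may survive, but for now it is inconclusive.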